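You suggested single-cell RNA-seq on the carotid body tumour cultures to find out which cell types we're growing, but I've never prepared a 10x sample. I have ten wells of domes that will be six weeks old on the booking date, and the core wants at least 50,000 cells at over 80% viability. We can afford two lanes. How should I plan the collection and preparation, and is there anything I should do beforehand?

Rehearse on one well about two weeks beforehand, because these slow-growing cultures may yield fewer cells than you expect. Aim for 100,000 overall, and confirm whether the core's minimum is per lane. Check outside the domes before feeds, since organoids can grow there in adult pheochromocytoma, though yours may differ.

1. Photograph the whole wells, then collect everything, including floating and attached cells.
2. Remove matrix in cold recovery solution for 30 minutes.
3. Digest in Accutase or papain at 37°C for 15–30 minutes, triturating gently and checking every five.
4. Wash at 300 × g for five minutes, filter at 40 µm and resuspend in PBS with 0.04% BSA, using low-bind tubes.
5. Count, adjust to about 1,000 cells/µL and deliver on ice within 30 minutes.

Run two separate pools if numbers allow, keeping any outside organoids apart from the dome contents. If pilot viability is poor, discuss nuclei. Fix some organoids for synaptophysin and SOX10 staining, since dissociation can under-represent chief cells.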